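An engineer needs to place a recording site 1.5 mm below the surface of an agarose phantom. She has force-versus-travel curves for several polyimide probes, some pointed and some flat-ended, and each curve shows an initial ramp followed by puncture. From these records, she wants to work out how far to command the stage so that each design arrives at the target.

Begin with where the motion goes. For an unbuckled probe in a rigid mount, travel x equals penetration d plus gel displacement u. Before puncture, d = 0 and force is approximately F = Ki·u, where Ki is the initial slope.

Afterward, a simple spring model gives F = Ki(x − d) + f, with f representing added friction. Differentiating with respect to travel gives the later slope Ke, so

φ = Ke/Ki = 1 − d′ + f′/Ki.

A sharp, thin tip cutting a straight crack keeps pace with the stage, so d′ ≈ 1 and, with little friction, force stays level. A blunt or thick tip forming cones lags and compresses gel, and its slope can be tens of times greater or more. However, friction can also increase φ substantially, so force alone cannot determine depth.

She should therefore film each design with a crack-staining dye, measure d against x, and check withdrawal force for drag. The required command is the travel at which the site reaches 1.5 mm, determined separately for each crack mode. The model is approximate and laboratories report inconsistent behavior, so she should verify placement in fresh gel.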